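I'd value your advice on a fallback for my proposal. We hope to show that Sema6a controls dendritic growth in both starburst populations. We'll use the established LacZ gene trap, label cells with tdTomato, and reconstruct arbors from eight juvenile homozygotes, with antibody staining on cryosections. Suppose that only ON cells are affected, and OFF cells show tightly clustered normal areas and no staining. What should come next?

Look first at what your design calls zero. You have impeded an activity while leaving its source in place, and such treatments can work well in one setting and fall short in another. People using alkaline phosphatase reporters meet this when they heat tissue and add an inhibitor to eliminate native enzymes. Kidney can stay active through both, and seem to express the reporter.

Your cassette is the equivalent of that treatment. Some RNA probably splices past it, providing enough function for OFF cells. More animals would only make you more confident of a false selectivity, because tight variance says nothing about residual protein.

Write a germline deletion into the proposal, and start breeding now. It should reduce juvenile OFF area by nearly half, even though the trap spares those cells. Recombine an early-disrupting floxed allele through Sox2-Cre females, backcross, and compare nulls with wild-type littermates, analysing heterozygotes separately. Confirm the loss by western blot. Revisit the staining as well, with a tagged allele and whole-cell stacks at several ages, because cryosections can miss protein near the dendrites.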